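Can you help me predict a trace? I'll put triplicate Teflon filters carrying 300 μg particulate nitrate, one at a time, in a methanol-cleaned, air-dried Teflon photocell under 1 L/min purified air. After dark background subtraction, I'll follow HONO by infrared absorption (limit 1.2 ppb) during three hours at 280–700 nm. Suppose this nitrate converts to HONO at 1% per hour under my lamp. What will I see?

Let's first size the signal. Our 300 μg of nitrate is 4.8 μmol, so 1% per hour gives 48 nmol of HONO per hour. Dividing by about 2.5 mol of air per hour gives roughly 19 ppb, sixteen times the detection limit.

What differs between our dark background and the measurement? The lamp also illuminates the walls, filter material and any residue, so HONO released from them won't cancel. To rival our signal, though, they would need to supply tens of nanomoles per hour, equivalent to hundreds of micrograms of similarly reactive nitrate. That is implausible on cleaned Teflon. An illuminated blank filter would measure the small offset.

The lamp can also photolyse HONO, whose lifetime in sunlight is roughly ten minutes. We aren't given the volume, but a filter-sized cell of a litre or less flushes within a minute, losing about 10% at most at that intensity. Only a much larger cell would change the picture.

Assuming a compact cell and no further dilution, we should see HONO rise within minutes of switching on to roughly 17 to 19 ppb. It will stay nearly flat, declining about 3% over three hours as nitrate is consumed, then return towards baseline when the lamp goes off.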